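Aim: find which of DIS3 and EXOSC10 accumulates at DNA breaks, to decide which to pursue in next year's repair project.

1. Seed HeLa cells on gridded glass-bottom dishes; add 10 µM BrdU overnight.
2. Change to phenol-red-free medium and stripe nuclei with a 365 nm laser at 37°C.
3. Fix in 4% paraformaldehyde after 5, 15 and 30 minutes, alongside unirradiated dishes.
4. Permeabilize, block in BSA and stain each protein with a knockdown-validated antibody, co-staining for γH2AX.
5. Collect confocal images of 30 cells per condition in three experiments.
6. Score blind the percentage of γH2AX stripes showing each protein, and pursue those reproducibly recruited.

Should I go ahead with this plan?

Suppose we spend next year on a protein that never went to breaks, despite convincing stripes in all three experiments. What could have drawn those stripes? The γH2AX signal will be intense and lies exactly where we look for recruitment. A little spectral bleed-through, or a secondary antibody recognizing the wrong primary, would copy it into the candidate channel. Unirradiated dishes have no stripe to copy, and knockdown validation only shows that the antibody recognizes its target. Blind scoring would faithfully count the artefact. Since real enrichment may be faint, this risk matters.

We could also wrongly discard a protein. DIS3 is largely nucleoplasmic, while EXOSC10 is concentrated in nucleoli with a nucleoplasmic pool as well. Would a negative mean the same for both? If most EXOSC10 is held in nucleoli, little may be free to reach a stripe, and that little must be seen beside very bright objects. Neither higher gain nor detergent extraction would supply more protein to the damage.

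Reasoning cannot tell us how much this matters. Limited experimental evidence on EXOSC10 indicates that its stripes are hard to see in HeLa cells, but become prominent once inhibition of RNA polymerase I releases it from nucleoli. The dose must stay low, because inhibiting polymerase II as well impairs recruitment.

I would go ahead with two additions. First, give the EXOSC10 dishes 40 nM actinomycin D from one hour before irradiation, including in the phenol-red-free medium, with drug-free dishes alongside. The unirradiated dishes will show whether the protein moved and whether the drug alone raises γH2AX. DIS3 needs no pretreatment. Second, settle bleed-through with an irradiated dish lacking the candidate primary. We should not drop EXOSC10 unless it stays negative after release.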